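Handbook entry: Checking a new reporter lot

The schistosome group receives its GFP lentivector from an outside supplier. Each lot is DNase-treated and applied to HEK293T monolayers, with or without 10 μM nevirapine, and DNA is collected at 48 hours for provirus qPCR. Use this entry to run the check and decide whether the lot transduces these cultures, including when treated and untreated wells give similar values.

A hasty report would count any vector signal as transduction, or excuse a failed drug control as normal for a schistosome project. Antiretrovirals can indeed leave the signal undiminished in intact schistosomula, where verification relies on heated vector and junction sequencing. This check uses human cells, in which nevirapine readily blocks ordinary HIV-1-derived vectors. Apply the usual inhibitor control and read it in the usual way.

1. Seed equal numbers of cells in replicate wells for vector plus solvent, vector plus nevirapine, and no vector. The last group establishes assay background.

2. Add 10 μM nevirapine a few hours before the vector and maintain it until harvest. The drug must be present when reverse transcription begins. Match the solvent concentration across wells so that it cannot explain a difference.

3. Give both exposed groups the same vector dose. At 48 hours, inspect the monolayers, wash them and extract DNA. Inspection matters because dying cells can make toxicity look like specific inhibition.

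4. Measure vector copies and normalize them to a host reference gene, which corrects for unequal DNA input. Include a no-template reaction to detect contaminated PCR reagents.

5. Calculate percent inhibition as 100 × (1 − treated signal ÷ untreated signal), using the normalized values. Genuine transduction should give a clear untreated signal, most of which disappears with the drug.

6. Hold the lot if the two groups are similar. In these cells, that pattern suggests plasmid carryover or ineffective drug. Repeat with fresh nevirapine, renewed DNase treatment and a previously accepted lot to locate the fault.

7. Accept a strongly inhibited signal as evidence of vector reverse transcription, and confirm that GFP persists through passaging. Early DNA measurements can include unintegrated forms.

Record the result as applying to HEK293T cells. Any later use of the lot in larvae requires its own verification.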